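Can you escape an unwanted signal just by choosing where to look?

Researchers studying frozen leaves try to. They want the fluorescence of photosystem I, one of two light-converting complexes, without that of photosystem II. But the second has a long spectral tail, and moving to ever longer wavelengths eventually worsens the contamination. Even the best position leaves overlap that must be estimated by fitting.

Chemists watching S-nitrosoglutathione decompose with selenite and a thiol face something similar. Secondary products can absorb at the wavelength being monitored, making a finished reaction seem stalled. Subtracting a reference wavelength doesn't cure it, and it takes full spectra over time to see what is happening.

In each case, one number conceals two contributors.

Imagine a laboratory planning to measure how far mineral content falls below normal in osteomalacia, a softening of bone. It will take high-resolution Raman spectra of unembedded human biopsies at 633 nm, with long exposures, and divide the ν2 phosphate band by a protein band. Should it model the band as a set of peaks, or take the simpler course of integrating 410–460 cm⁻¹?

Again two substances are lit together, and a boundary drawn between overlapping signals can't sort them. Bone's organic matrix is the counterpart of the trailing photosystem and the secondary products. Some of its scattering falls inside even that narrow window, flattering the mineral-poor biopsies most and understating the disease.

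Modelling is the better choice, provided that it allows for the matrix shoulder at roughly 380–410 cm⁻¹, which is neither mineral nor a valid baseline point. The laboratory should fit 375–500 cm⁻¹ with five Gaussian curves, four for phosphate and one near 392 cm⁻¹ for matrix. It should add up only the first four, and confirm that their total holds steady when the starting guesses change.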